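Reactive ingredients left together keep reacting, so delay removes starting forms and adds later ones.

In a pull-down assay, for instance, a protein on beads collects partners from cell lysate. Over several cold hours, a shortened version may be degraded, possibly by the proteasome. Its disappearance during the wait is then misread as an inability to bind.

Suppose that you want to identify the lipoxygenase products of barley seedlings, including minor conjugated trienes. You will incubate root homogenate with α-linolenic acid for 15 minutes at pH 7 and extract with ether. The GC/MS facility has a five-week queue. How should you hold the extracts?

The queue likewise allows a fragile component to be consumed.

| Part | Pull-down | Barley extract |
|---|---|---|
| At risk | Shortened protein | Possible epoxide |
| Attacker | Lysate proteases | Methanol, if chosen |
| False conclusion | Weak binding | Extra enzyme products |

Protease inhibitors have no equivalent here, so change the solvent. Unlike leukotriene A4, the 15,16-epoxytriene from α-linolenic acid can apparently last through a 30-minute incubation and ether extraction. Methanol then slowly produces two 9-methoxy-16-hydroxy artifacts in equal amounts.

Barley may not make this epoxide, but allow for it. Remove water, evaporate without heat, and store in about 1 mL of dry acetonitrile at −80°C under argon. Since that protection is unproven, compare with a fresh analysis. Keep a methanol aliquot too, where a growing methoxy pair would reveal surviving epoxide.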